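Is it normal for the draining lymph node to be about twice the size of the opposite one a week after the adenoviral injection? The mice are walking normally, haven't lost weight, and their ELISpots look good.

Yes, that's normal. A draining node commonly doubles in size or more a week after an adenoviral injection, as it recruits lymphocytes and responding T and B cells proliferate. With normal walking, stable weight and good ELISpots, it simply fits a vaccine that has taken.

It should shrink over the next few weeks, though it may stay a little larger while germinal centres persist. Carry on as planned with routine monitoring. I'd only involve the vet if it keeps growing, the site ulcerates or discharges, or a mouse becomes lame or loses weight.

If you're harvesting the nodes, keep the two sides separate and record total cell counts, since frequencies alone will understate the response in the larger node.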